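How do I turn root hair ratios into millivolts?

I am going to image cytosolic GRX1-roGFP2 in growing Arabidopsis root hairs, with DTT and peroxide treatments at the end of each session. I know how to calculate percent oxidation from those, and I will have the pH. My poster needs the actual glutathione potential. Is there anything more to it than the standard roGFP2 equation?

Your ratios track how much sensor is oxidized, and an assumed midpoint turns that into millivolts. The standard −280 mV describes free roGFP2. Purified GRX1-roGFP2 titrates some 10 mV more negative, so your result could be that much too oxidizing. Whether this is real in cells or a titration artifact remains open.

Titrate your exact fusion next to free roGFP2 in degassed DTT redox buffers at pH 7.0 for 2–3 hours, and use its fitted midpoint. Failing that, take −290 mV with about 10 mV extra uncertainty. Put the midpoint and pH on the poster.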